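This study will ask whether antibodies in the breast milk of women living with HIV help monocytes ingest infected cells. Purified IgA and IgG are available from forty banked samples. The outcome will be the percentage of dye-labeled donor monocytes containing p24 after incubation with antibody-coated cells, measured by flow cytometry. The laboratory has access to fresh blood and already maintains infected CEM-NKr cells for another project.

A quick screen on CEM-NKr could wrongly conclude that milk antibodies are inactive, because monocytes may fail to engulf that line, probably owing to its size. We will therefore use the smaller primary CD4+ T cells as targets, accepting activated cultures that are 10–40% infected. Activity will be the percentage of p24-positive monocytes with milk antibody minus that with matched irrelevant antibody. Because findings across laboratories are mixed, we will first test both targets with an active reference antibody. Negatives obtained only with the line will be classed as uninterpretable.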